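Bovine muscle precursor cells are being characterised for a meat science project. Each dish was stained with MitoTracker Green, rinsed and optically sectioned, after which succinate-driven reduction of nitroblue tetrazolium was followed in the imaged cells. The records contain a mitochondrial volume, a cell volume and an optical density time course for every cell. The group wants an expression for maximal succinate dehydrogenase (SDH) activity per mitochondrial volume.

Begin with the source of the colour.

1. SDH oxidises succinate, and a carrier delivers the electrons to tetrazolium, forming formazan. Use 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C. Titrate succinate to confirm saturation.

2. The Beer–Lambert law gives optical density as OD = εlc, where c is formazan concentration and ε is 26,478 M⁻¹ cm⁻¹ at 570 nm. Take l as optical slice thickness in centimetres, after verifying that OD scales with it.

3. Read OD every 15 seconds outside the nucleus, fit the linear period of roughly eight minutes and subtract the succinate-free slope. Differentiation gives v = (ΔOD/min)/(εl).

4. With volume density D equal to mitochondrial volume over cell volume, the desired quantity is v/D.

5. The existing records, however, supply v = f × v₀, where v₀ is native capacity and f is the fraction remaining after staining. MitoTracker Green can push f below one even at 200 nM for 15 minutes, despite extensive rinsing and the carrier's bypass of the respiratory chain. A line multiplied by f is still straight, so a good fit reveals nothing about this loss.

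6. No general value of f is established. Measure v₀ in unstained sister dishes and estimate f from the ratio of the stained and unstained means. Evidence for inhibition is limited to one dose in human airway muscle, so bovine cells need this control.

7. To obtain v₀ and D in one cell, use a label with f near one. Apply matrix-targeted CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, and find D from deconvolved, thresholded 0.5 µm slices. Confirm that 20–30 labelled, imaged cells match as many unlabelled cells in rate.

Never pool D across labels, since GFP yields larger values than MitoTracker Red.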